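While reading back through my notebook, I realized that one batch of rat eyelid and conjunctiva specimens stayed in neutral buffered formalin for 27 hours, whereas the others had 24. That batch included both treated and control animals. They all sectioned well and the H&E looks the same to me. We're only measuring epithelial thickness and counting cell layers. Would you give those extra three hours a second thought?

No, 24 and 27 hours are both routine fixation times, and the difference won't meaningfully affect epithelial thickness or cell layer counts. Having treated and control animals in that batch is further reassurance. Leave the actual time in your notebook, report fixation as 24 to 27 hours, and analyse them all together.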